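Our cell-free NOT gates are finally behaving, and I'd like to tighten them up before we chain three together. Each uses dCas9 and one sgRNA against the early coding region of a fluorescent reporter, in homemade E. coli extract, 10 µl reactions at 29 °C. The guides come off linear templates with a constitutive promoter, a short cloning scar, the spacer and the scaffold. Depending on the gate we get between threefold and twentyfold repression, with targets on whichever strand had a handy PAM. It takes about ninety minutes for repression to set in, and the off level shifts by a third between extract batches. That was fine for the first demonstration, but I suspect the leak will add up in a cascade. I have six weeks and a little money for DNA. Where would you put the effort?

I'd put most of the effort into rebuilding the guides, then into having dCas9 ready before the reaction starts.

Target choice is probably your biggest source of leak. Within a coding region, guides that pair with the non-template strand block much better, so check whether your weak gates are the template-strand ones. Look for CCN on the coding strand in the first 100 or so bases, and use the reverse complement of the next 20 as the spacer. If there is no suitable PAM, add one by synonymous changes. Also try a guide over the promoter, where either strand works.

In the same order, remove the scar so transcription starts at the spacer. This matters most for any template-strand guides you keep: polymerase meets their 5' end first, and an unpaired tail can let more of it through, probably by helping the guide peel off the DNA. The effect in extract is uncertain, so test one spacer with and without the scar. Screen three or four guides per gate against a non-targeting control, keeping one old design for comparison.

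The ninety-minute lag matters because reporter made during it stays in the tube. If you express dCas9 in the reaction, pre-express it in the extract strain or add purified protein, starting around 50 to 100 nM. Compare production rates after the lag as well as endpoints. If the late slope is nearly flat, your leak is mostly timing, and this becomes the priority. Protect the linear templates with GamS or Chi-site DNA if you don't already, and try about 1 nM reporter with 1 to 10 nM guide template.

I wouldn't chase the batch variation. Pool enough extract for the whole project, tune magnesium once and freeze single-use aliquots.

Spend two weeks on guides, two on dosing and a two-gate chain, and two on the full cascade. Measure each gate's dose response with the other guides competing for dCas9. Bound dCas9 barely lets go and extract has no dilution by growth, so early guide leak is effectively permanent. If the chain fails, lower the downstream template concentrations or add them later.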